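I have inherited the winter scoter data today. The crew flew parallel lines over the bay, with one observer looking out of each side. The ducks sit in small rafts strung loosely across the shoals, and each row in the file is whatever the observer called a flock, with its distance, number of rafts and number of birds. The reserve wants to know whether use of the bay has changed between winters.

What worries me is the word "flock". A string of rafts passing under the plane could be called by both observers as two flocks, whereas a distant string would be called as one. I would then see fewer, bigger flocks far out without distance having cost us any ducks. A detection curve would correct for that anyway, flock-size covariate or not. A false detection probability of 0.8 would give me a quarter too many birds.

Rafts and birds add up the same however they are bundled, so my first job is to plot their totals in equal-width distance bands, pooled and by winter, beside flock count and rafts per flock. I will resample whole lines, since one enormous flock could prop up an outer band.

If flock counts drop while totals hold, I will take the level range as my strip half-width w and calculate birds inside/(2w × distance flown). If totals drop too, I need a tighter strip or a detection model for individual rafts.

Before comparing winters, I must standardize for observers and conditions such as wind and haze. Diving birds go unseen even nearby, so I will call the result an index.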